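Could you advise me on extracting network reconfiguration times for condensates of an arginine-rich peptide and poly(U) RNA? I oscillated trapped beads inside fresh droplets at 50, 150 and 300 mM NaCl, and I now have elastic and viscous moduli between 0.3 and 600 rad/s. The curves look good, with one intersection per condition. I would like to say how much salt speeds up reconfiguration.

Don't rely on the intersections. If fast conformational motion contributes more than roughly a quarter as much viscosity as the network does, the inverse crossover lies nearer the fast time and can be tenfold too short. You might then compare different motions at different salt concentrations.

Instead, fit each condition's two curves simultaneously to G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], using two components unless one suffices. Keep all viscosities and times nonnegative. Compare the longer time across conditions, with bootstrap intervals, and measure lower frequencies if it is poorly constrained.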